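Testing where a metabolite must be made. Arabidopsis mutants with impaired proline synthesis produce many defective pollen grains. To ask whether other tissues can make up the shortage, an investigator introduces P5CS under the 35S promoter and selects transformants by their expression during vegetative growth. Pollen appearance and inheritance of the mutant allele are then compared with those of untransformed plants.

Expression of 35S-driven P5CS can collapse around flowering, apparently through silencing, taking proline down to the mutant level. Carefully unstressed plants may thus lack the very supply being tested, and selecting only stable lines may yield none.

The remedy is irrigation with 100 mM NaCl (5.84 g per liter) twice a week, from the onset of flowering to the end of the experiment. This can restore floral proline without evident additional harm to pollen. It is needless where flowers already maintain high expression and proline.

Wild type, mutant and transgenic mutant are each grown with and without salt. Because salt induces native P5CS1, the treated mutant is the decisive control. At least three inflorescence samples per group should show treated transgenics well above that control and close to unstressed wild type. This verification matters because the practice derives from one research group and has not been shown to be optimal.

Shape and transmission are scored from flowers formed during treatment, with the dose reduced if wild-type pollen deteriorates. Conclusions about surrounding tissues as a whole also require a tapetum-specific construct.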